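Grind a kidney stone briefly by hand and you are left with coarse grit. Culture that, and you may grow nothing, although a fine slurry of the same stone gives colonies. The microbes probably stay locked in the fragments. What you detect depends on how thoroughly you open the sample.

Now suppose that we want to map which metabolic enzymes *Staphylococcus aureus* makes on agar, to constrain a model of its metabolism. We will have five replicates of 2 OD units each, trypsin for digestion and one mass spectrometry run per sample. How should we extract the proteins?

Again our targets are packed inside something hard, and incomplete release will pass for absence. Think of the wall as the stone and the enzymes as its inhabitants. With poor extraction, we might delete working pathways from our model.

You might reach for neat trifluoroacetic acid, which is excellent for *E. coli*. Here it can give just a third of the peptides that bead-beating does. The wall is only a suspect, and what the stone wouldn't tell you is that the cells all die and the protein yield looks fine. So beat them in buffered 8 M urea with 0.1 mm silica beads, for three 45-second bursts, and judge any shortcut by the peptides it identifies in this very species.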